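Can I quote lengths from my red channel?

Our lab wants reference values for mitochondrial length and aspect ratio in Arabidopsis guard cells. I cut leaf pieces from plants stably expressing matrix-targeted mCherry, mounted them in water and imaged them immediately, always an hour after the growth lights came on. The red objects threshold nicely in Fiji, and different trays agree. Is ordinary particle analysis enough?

Best answer: The usual route is to threshold the red objects and measure them, and its weakness is that any distortion from the label passes straight into the result. That matters when the red comes from MitoTracker Red, which can exaggerate size and elongation in Arabidopsis however well the batches agree.

Your red comes from mCherry made by the plant, and the leaves were simply mounted in water. There was no staining step to introduce that bias, so particle analysis is appropriate and you have no need for a mock-staining experiment.

Set the pixel scale, apply one thresholding rule throughout, and inspect the masks for touching organelles. Use maximum Feret diameter for the length of fairly straight objects and the fitted ellipse for aspect ratio. Summarize each plant by its medians, then give group means and confidence intervals with plants as the replicates.

Name the marker, cell type and lighting alongside the values. As with any reporter, a central claim about shape deserves confirmation with a differently targeted marker.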